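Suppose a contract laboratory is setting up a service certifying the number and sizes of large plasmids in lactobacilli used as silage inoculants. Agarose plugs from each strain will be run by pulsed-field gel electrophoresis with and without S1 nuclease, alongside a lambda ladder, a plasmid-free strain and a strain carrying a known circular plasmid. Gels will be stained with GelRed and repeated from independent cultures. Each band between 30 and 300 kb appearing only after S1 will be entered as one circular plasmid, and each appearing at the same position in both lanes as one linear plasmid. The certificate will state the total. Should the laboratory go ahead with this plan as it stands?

Let's start with what makes a visible band. If we load about 10⁸ cells per lane, a 40 kb molecule at one copy per cell gives roughly 4 ng, which GelRed can detect. Single-copy plasmids are therefore within reach. S1 converts circles into linear molecules that we can size against lambda, and the known plasmid checks that digestion. Random chromosome breakage gives a smear, so we would not count it.

Now we ask what else could supply a few nanograms at one length. Lactobacilli commonly carry prophages, many of which induce spontaneously and package linear genomes of about 35 to 50 kb. Suppose, for illustration, that one cell in a hundred is induced and holds a hundred genomes. We get one copy per cell overall, as bright as a real plasmid, and even severalfold less induction could show. Washing removes free phage but leaves particles inside cells, and proteinase releases their DNA in the plug. Being linear and double-stranded, it runs at the same position with and without S1, so we would certify it as a linear plasmid.

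Do our controls catch this? The plasmid-free strain need not carry the same prophage, and independent cultures can reproduce the induction, so neither does.

We can also undercount. The gel resolves perhaps 5 kb, so two plasmids falling at random between 30 and 80 kb have about a one in five chance of merging. That matters in strains carrying several, and brightness cannot settle it because copy numbers differ.

We thus have a real risk of reproducibly wrong totals, and the laboratory should not certify by this rule. We would keep the gels for sizing and assign the bands using long-read sequencing of each strain before issuing a total. That separates similarly sized circles and lets us count an S1-independent band as a linear plasmid only when it matches a separate linear replicon, excluding those explained by a chromosomal prophage.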